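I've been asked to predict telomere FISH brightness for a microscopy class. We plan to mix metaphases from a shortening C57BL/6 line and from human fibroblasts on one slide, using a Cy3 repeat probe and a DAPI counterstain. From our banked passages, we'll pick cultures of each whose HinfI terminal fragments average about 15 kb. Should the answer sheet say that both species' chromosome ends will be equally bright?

Most people would worry first about hybridization varying between slides, but these spreads will share one.

What bothers me is that the cultures are matched on an overall quantity, while the class will see only one constituent of it. An overall quantity overstates a constituent by whatever else it takes in, and that surplus needn't be equal between samples. I remember this from dot blots for DNA:RNA hybrids, where the antibody also binds double-stranded RNA, in amounts that vary by strain.

My surplus is the subtelomere, which slows a fragment in the gel but gives the probe nothing to bind. If the mouse fragments carry more of it, their ends will be dimmer, and students promised equal spots will think their staining failed.

And they do carry more: roughly 10 kb with HinfI in this background, against a few kilobases in humans. That leaves about 5 kb of mouse repeats, so I'll predict something like half the human brightness. Before printing a ratio, I'll load equal amounts of digested wild-type, early and late mouse DNA on one pulsed-field gel, regress mean length on total telomeric signal, and subtract the zero-signal intercept. The answer sheet will give that corrected length divided by the human length, less its own offset.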